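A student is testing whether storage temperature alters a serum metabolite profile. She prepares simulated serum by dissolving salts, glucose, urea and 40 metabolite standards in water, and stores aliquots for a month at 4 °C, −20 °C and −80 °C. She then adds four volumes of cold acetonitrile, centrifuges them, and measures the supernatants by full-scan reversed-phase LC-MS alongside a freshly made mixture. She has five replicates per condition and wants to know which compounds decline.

**1. How do these peak areas arise, and when can precipitation distort them?**

Each area reflects how much compound reaches the supernatant and how well it ionises. In real serum or plasma, hydrophobic metabolites are thought to follow carrier proteins into the pellet. Bringing such samples to 1% formic acid before the acetonitrile can improve signal and repeatability.

**2. Does her experiment call for that extra step?**

It does not. Her mixture consists of water, salts and small molecules, so there is no protein to bind the standards and nothing for acid to release. Her ordinary preparation is appropriate, and acid could needlessly harm labile compounds.

**3. How should she find the compounds that decline?**

She should inject the extracts in random order with blanks, then calculate the percentage remaining as 100 × mean stored area / mean fresh area. A confidence interval from the replicates will show whether each drop exceeds measurement scatter. She can read clear drops as losses during storage in this mixture, while remembering that stability in real serum may differ.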